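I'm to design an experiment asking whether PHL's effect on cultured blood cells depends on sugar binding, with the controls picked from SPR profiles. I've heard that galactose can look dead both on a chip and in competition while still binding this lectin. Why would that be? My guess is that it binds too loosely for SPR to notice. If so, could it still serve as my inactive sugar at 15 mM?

My guess is wrong. Free galactose and fucose both bind PHL with a Kd of about 1 mM, and the reason for the two negatives is understood. Galactose has its own pockets, so it competes with a fucose reporter around a thousand times less effectively than fucose does. Its anomeric oxygen is buried in those pockets, leaving no room for a tether there.

Occupancy is concentration divided by the sum of concentration and Kd. At my dose that is 15/16, so the supposedly inactive sugar would nearly saturate its sites. If both sugars reduced the cell response, I might wrongly dismiss that as nonspecific.

Picking another poor competitor won't solve it. Glucose binds at low millimolar concentrations too. Mannose really is weak, but I need its occupancy at 15 mM.

I'll measure mannose by titration calorimetry in matched buffer, covering my dose, subtracting dilution heats and running fucose for comparison. A flat trace gets a second temperature. Galactose becomes a test treatment. Mannose becomes the control if its occupancy is negligible, and otherwise I'll titrate another candidate.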